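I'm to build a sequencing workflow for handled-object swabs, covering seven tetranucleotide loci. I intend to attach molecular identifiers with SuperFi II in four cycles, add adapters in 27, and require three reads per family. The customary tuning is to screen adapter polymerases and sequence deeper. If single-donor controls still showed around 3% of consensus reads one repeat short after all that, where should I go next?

Every adjustment on that list acts after the original molecules have been copied and labelled. Later care can only reproduce what the first stage hands over, and more reads of a faulty first copy just make me surer of the wrong answer.

The stage I'd have left untouched is barcoding, trusted because it is brief and its enzyme has excellent fidelity. But fidelity concerns wrong bases, and these products come from slippage. I might accept 3% as a natural floor and lose faint contributors beneath it.

I'll first open the families with a wrong consensus. If the true allele is absent from them, the slip probably happened during barcoding.

Then I'll try Phusion Hot Start II there. Nothing in its description predicts an advantage, since it shares proofreading and a binding domain with SuperFi II, and the reason for one is unknown. Still, I can provisionally expect half the stutter, both raw and after consensus, which is more than changing the adapter enzyme offers. I'll use 0.1 U in 10 µL of its buffer, with 2.5 mM MgCl₂, 0.5 M L-carnitine and 1 ng DNA. Keeping the controls and adapter enzyme the same, I'll measure each locus and set thresholds from those values.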